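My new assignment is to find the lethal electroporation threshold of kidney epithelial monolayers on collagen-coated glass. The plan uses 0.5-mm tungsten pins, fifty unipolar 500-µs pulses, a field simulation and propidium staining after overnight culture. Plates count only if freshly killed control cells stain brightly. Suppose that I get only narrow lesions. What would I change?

Bad dye is the obvious worry, but the killed controls exclude it. What remains is that I'm looking just once, long after the trigger, when an effect may have come and partly gone. In worm embryos, an inactive replication enzyme can leave chromosomes before anyone looks, possibly because it's unstable, and so seem never to have assembled.

My dead cells might likewise be gone by morning, with living ones in their place. I'd underestimate the killing and overestimate the threshold. That isn't consistent across labs even for carcinoma cells, so I need to test it here.

I'll stain at 2–4 hours and compare sister wells through 24 hours. Independently, pulses beyond roughly 100 µs can load a slender cathode with gas and skew the field unpredictably. I'll enlarge mine to 1.2 mm, inspect it during the strongest train, model the new geometry and take radii at the thin anode.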